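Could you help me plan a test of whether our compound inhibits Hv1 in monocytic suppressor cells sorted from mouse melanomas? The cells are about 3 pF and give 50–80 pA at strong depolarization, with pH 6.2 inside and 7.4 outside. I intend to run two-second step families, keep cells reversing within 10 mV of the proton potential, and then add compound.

Drop the reversal requirement, because leak pulls such tiny tails toward zero reversal and would disqualify genuine cells. Long steps may also destabilize them. Instead, hold at −80 mV and ramp from −60 to +150 mV over two seconds, every 15 seconds. Fit a line to each sweep between −60 and −30 mV, subtract it throughout, and read near +145 mV. Accept stable cells whose current shrinks reversibly in acidic bath. Compare drug/baseline fractions with time-matched vehicle. Finish with 200 µM ClGBI, expecting roughly three-quarters block. Remember that slowed gating can resemble block on ramps.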